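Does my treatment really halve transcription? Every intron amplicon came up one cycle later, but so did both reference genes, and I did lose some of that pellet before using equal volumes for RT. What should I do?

No, these data don't show a halving. Your introns and references all moved by one cycle, so the normalized change is zero cycles, or a fold change of about one. Losing roughly half the pellet would do exactly that. A global fall in transcription could look similar if your references also respond, but the loss is much likelier.

1. Measure the remaining RNA from both samples, preferably by fluorometry. About half the concentration in the treated sample would fit the loss.

2. Repeat the RT with equal masses, say 500 ng each, using random hexamers and no-RT controls. I'd expect the shift to disappear. If it persists, check RNA integrity and run a fivefold dilution, which should add about 2.3 cycles. A smaller delay suggests inhibition.

3. Run at least three independent treated and control pairs, normalizing introns to the mean Cq of both references. About 15 micrograms of dyed glycogen makes the pellets much easier to keep.

4. If a global effect is plausible, start with equal cell numbers and add a fixed amount of foreign RNA at lysis. Normalize to that spike-in, since it corrects for losses and can reveal an overall decrease that equal-mass loading would hide.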